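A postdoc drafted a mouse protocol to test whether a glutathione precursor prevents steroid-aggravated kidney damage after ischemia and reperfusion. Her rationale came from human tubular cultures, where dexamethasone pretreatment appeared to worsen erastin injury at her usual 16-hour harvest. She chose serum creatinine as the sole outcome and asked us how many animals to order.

The animal number depends on a harmful effect that she has not yet established. Dexamethasone can worsen erastin killing at 16 hours and lessen it by 24. Receptor-dependent ferritin induction and reduced labile iron seem to overcome the glutathione deficit, so she may be planning to prevent harm that does not last.

Before ordering, she should repeat the cultures with fixed pretreatment and harvests extending through widespread control death. At each harvest, she should divide viability with steroid and erastin by matched viability with vehicle and erastin. A shift from below 1 to above 1, supported by a treatment-by-time interaction and confirmed by LDH release, would require a new rationale. Ferritin and labile iron should accompany glutathione measurements in both phases. This check is necessary because reversal rests on one line and a correlative mechanism.

Any subsequent mouse protocol should assess tubular death, kidney function and inflammation separately. Dexamethasone can spare tubules without improving creatinine or urea, so her sole outcome could miss a real effect.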